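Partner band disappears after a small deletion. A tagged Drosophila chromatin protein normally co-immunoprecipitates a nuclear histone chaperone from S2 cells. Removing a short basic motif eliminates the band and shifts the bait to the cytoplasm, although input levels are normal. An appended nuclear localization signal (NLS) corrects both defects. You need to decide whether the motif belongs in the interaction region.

Treat its binding role as unresolved. Even a distant NLS might substitute for the motif in binding, though this mechanism is unproven. Go back to the wild-type construct and add no signal. If the motif fits the classical four-residue monopartite core, mutate only the third residue, which importin needs least. Make both an alanine and a gentler substitution. Check nuclear localization, then blot alongside wild type and the deletion. Losing the band while remaining nuclear indicates a role beyond import. Keeping it does not exclude binding through the other basic residues.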